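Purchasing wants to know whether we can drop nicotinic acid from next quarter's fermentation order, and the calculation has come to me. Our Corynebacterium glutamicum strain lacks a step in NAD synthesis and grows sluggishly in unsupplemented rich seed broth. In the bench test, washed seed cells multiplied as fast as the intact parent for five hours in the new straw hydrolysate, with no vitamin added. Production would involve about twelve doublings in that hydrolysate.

Any saving depends on the hydrolysate sustaining growth after the seed's own NAD has been diluted away. Five hours cannot show that. NAD is recycled and survives washing inside cells. A tenfold excess could cover around three doublings, whereas twelve would take about four thousandfold. Nor can I take sluggish seed growth as proof of an exhausted pool, because the requirement may differ in hydrolysate.

Before costing anything, I need depleted seed. I will confirm dependence on nicotinic acid in minimal medium, then lower the dose until yield falls while viability holds. Both strains get that preculture and a fully supplemented equivalent. Each then enters hydrolysate with no addition or with a range of nicotinic acid doses, and I will follow counts across at least twelve parental doublings.

If just the depleted production strain stalls and the vitamin revives it, I will base the order on the rescue dose, which may far exceed the preculture dose. If it keeps pace unaided, growth gives us no reason to buy. Carryover is only a possibility here, but the order stays until I know.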